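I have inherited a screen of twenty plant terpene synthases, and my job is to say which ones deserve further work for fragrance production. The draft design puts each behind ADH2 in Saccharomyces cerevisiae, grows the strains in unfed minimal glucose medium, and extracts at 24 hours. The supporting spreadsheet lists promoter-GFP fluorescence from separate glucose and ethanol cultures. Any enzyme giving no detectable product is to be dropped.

I can only call an enzyme inactive if it was expressed, and this spreadsheet cannot promise that. It describes cells raised on ethanol, while ours will have just run out of glucose. ADH2 can be something like thirty times weaker in that state, so I could discard good synthases wholesale.

For extraction at one day, I will start with HXT7. If we extend to two days, SSA1 becomes my favourite, though its support is sparse and stress can make it leaky.

Before cloning twenty genes, I will compare both with ADH2 and TEF1, using GFP at one locus with one terminator. I will sample our buffered screening medium from early growth to extraction, every four hours near the shift, and track glucose and ethanol. Mean fluorescence and scatter give N = FL / sqrt(FSC × SSC), and a parallel GFP-free strain supplies the reference for 100 × (N / Nref − 1).

The two promoters that best combine a quiet start with strong production-phase expression will each get a known active synthase. Once growth and titre identify a winner, I can run the screen.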